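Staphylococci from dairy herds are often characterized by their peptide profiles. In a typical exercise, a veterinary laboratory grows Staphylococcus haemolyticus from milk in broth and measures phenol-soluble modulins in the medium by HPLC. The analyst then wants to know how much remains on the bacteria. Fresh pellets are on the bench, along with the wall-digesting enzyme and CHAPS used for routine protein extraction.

Omit the enzyme. Vortex intact cells from 5 ml of culture in 300 µl of 2% CHAPS for 10 minutes, centrifuge, and analyze the wash as extractable surface peptide. In S. aureus, lysing first lowers the recovery of these peptides, possibly because they cling to released proteins or lipids that are then spun away. A cleared lysate therefore cannot be assumed to hold the whole cell-associated pool. Support for this is limited and may not extend to other species, so check by extracting one half of a pellet intact and the other after digestion.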